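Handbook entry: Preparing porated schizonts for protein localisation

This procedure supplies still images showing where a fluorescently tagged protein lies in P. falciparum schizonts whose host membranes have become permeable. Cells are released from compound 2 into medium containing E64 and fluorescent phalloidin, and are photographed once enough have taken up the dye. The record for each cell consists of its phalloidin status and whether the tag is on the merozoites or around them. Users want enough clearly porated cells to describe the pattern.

Poration still occurs under E64, although it and vacuole rupture can come about twice as late. That matters when timing egress, comparing the speed of lines or choosing a window for kinetic movies, all of which should be done without E64. This procedure records only state and location, so use E64 as usual.

1. Hold mature schizonts in 1 µM compound 2 for 4–6 hours, so that they accumulate just before egress.
2. Wash into the E64 and phalloidin medium at 37°C. The inhibitor preserves porated cells that would otherwise burst within seconds.
3. Inspect the dish until labelled cells are plentiful. The delay is not a consistent finding between labs, so check how long your own culture needs.
4. Photograph phalloidin-positive schizonts in DIC and both fluorescence channels. Dye entry shows that the membrane is permeable, however long that took.
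5. Score the tag's position and state in the legend that E64 was present, so that readers know how the cells were held. No E64-free timing run is needed, because no time is being reported.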